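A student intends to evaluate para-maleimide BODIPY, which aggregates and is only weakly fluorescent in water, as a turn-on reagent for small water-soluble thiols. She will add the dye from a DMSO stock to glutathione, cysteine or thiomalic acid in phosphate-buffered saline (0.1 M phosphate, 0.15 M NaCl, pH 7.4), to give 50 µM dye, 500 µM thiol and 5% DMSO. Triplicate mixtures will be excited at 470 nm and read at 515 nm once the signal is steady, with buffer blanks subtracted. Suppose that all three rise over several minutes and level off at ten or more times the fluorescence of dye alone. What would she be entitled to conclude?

Maleimides react readily with thiols at pH 7.4, and attaching a charged group should help the dye leave its quenched aggregates. A rise to a plateau over minutes fits this. Could the excess thiol instead disperse the dye without reacting? That would require surfactant or cosolvent behaviour, but these small, very polar molecules have no hydrophobic tail, and 500 µM is at most about 0.015% by weight. They also barely alter the buffer's pH or ionic strength, so that explanation is implausible.

She can conclude that the dye is a turn-on reagent for all three thiols under these conditions, giving at least a tenfold response within minutes, consistent with thiol addition to the maleimide.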